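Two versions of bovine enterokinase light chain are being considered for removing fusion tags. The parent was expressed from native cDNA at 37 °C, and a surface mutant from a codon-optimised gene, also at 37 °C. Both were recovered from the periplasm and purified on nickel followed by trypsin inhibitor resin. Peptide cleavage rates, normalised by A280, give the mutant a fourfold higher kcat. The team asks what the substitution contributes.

**1. How do such numbers arise?** Each is Vmax divided by total protein, which can include impaired molecules that still bind inhibitor resin. Codon usage and expression temperature can thus shift an identical protein's apparent kcat severalfold, probably through folding.

**2. Does the substitution explain the gain?** Nobody can tell yet, because the gene background changed too.

**3. What would settle it?** Introduce the mutation into the parent's gene, express both at one temperature, and compare independent preparations. Evidence for the expression effect is limited, so check it by making the parent from both gene versions.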